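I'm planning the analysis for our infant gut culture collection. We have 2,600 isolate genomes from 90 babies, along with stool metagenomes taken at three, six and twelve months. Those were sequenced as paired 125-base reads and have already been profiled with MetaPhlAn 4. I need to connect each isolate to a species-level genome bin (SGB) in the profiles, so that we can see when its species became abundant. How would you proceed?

Assign provisional labels by genome similarity, then test them through MetaPhlAn. Because it detects marker genes, it can report a whole bin of isolates under a different SGB from their nearest one, even with the matching database. An unchecked join would give them all false absences or another bin's trajectory.

1. Run FastANI against each SGB's centroid, or a representative where there is none, from the release behind your profiles.

2. Provisionally accept the best hit with identity above 94% and aligned fraction above 30%. Aligned fraction is matched fragments divided by total query fragments. These working cutoffs allow for slightly broad species.

3. Select all failures and a random sample from every assigned bin. Covering every bin matters most, since strong matches can disagree too, and a second whole-genome tool cannot tell you what MetaPhlAn will print. Three to five genomes per bin is a sensible but untested start.

4. Simulate paired 125-base reads from each selected genome separately, using ART's HiSeq 2500 model at tenfold coverage.

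5. Profile them with the software version, database and settings used for the stools. Each should give one dominant SGB. Several substantial hits suggest contamination or ambiguous markers.

6. Cross-tabulate the labels and keep those that agree. When all tested members give the same alternative, relabel the entire bin, including untested members. When results vary, profile every member and decide individually. Note your mismatch rate, as no general figure is established.

7. Give the FastANI failures their profiler labels, and exclude genomes that neither route assigns.

8. Store both labels and your final choice. Join on the identifier exactly as printed, including any group suffix.

Finally, revisit bins you cultured often but never see in the babies' profiles. If MetaPhlAn misses an isolate's own simulated reads, record its abundance as unknown. Relabelling makes your datasets compatible, but it does not settle which taxonomy is correct.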